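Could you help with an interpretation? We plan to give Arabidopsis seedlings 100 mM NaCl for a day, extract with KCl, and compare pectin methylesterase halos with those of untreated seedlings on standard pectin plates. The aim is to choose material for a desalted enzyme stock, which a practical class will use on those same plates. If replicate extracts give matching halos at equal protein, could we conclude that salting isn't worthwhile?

You will be measuring an enzyme away from the conditions in which you treated it, and any stimulation that depends on those conditions gets left behind. That misleads people who want to know what happens in the wall. Salt probably activates the pectin methylesterase already there, so extracts can look alike even when the plants' pectin has been modified differently.

Your class, however, will use desalted enzyme on the standard plate. Whatever passing boost it enjoyed inside the seedling will be missing from their stock too. Only activity that survives extraction is any use to you, and that is what you are measuring.

So yes, matching halos would mean that salting offers no detectable gain in activity per microgram of protein. Run the comparison as planned, and if they match, make the stock from untreated seedlings.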